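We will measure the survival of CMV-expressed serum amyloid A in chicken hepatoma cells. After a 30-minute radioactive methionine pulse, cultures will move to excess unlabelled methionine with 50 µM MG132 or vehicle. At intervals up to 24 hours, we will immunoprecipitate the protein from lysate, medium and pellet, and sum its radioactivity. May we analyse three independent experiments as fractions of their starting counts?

**Review.** Prolonged dosing raises the question of whether the drug changes the readout by another route. In malaria screens, for example, toxic doses can hide parasite killing, possibly by stopping host cells from clearing the remains. Here the concern would be synthesis: a day of high-dose MG132 can reduce even CMV-driven mRNA, lowering total protein severalfold in cells and medium.

That misleads only if protein made during treatment is counted. Your label goes in before the drug, so the transcript may well fall without altering the starting pool. Divide each summed count by its time-zero value, fit each experiment separately, and compare the paired decay rates as planned.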